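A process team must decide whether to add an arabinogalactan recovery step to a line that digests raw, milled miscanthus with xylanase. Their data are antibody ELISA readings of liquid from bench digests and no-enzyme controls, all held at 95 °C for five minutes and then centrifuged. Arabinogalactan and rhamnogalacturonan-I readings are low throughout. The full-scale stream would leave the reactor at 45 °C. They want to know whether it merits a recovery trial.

An ELISA reading arises only after a glycan has dissolved, stayed dissolved through sample handling, and stuck to the well. Within the assay's linear range, we can write:

signal above blank ∝ amount released × fraction remaining soluble × fraction binding the plate.

The team needs the first term. Un-pretreated grass releases pectic arabinogalactans even without enzyme, but heat can sharply reduce the second term, probably because attached proteins precipitate and carry the glycans into the pellet. A rich stream can therefore look poor. Heated controls share the loss and cannot expose it, and if protein precipitation is responsible, removing the biomass before heating will not help.

The surviving fraction is unknown. Evidence for the effect is limited, and its size may vary with tissue and buffer, including any added albumin. The existing readings thus cannot be corrected, and the team needs new samples that avoid the loss.

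1. Repeat the digests with enzyme-only blanks and replicate no-enzyme controls. Heat one extra control set to isolate the effect of temperature.
2. Preserve solubility by ending the other incubations with 5 minutes on ice.
3. Remove solids at 4,000 × g for 15 minutes at 4 °C, followed by cold, low-binding 0.2 µm filtration.
4. Snap-freeze single-use portions and store at −80 °C, lyophilizing if concentration is needed.
5. Determine total sugar in a spare portion and thaw the others on ice just before coating. Use a common dilution, since the question concerns release. Coating 300 ng of glucose equivalents per well would compare composition.

The third term matters too, because surviving enzyme can cut xylan into fragments too short to stick. Coat a clarified control containing a little soluble xylan, with and without fresh enzyme. If the signal drops, use heat-inactivated portions for xylan alone. Verify hydrolysis by measuring reducing sugars.

Base the recovery decision on the unheated arabinogalactan readings. Retain the old data only for antibody groups whose heated and unheated controls agree within replicate variation.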